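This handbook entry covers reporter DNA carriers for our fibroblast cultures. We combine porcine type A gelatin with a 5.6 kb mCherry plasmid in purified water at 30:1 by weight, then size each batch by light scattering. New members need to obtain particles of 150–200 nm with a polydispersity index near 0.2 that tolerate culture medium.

1. Dissolve gelatin at 3 mg/mL at 55 °C, because it dissolves poorly cold.
2. **Equilibrate both gelatin and plasmid (100 µg/mL) at 37 °C.** Combining them hot makes particles roughly twice as large and much less uniform.
3. Add DNA to an equal gelatin volume and vortex at maximum for one minute to mix evenly.
4. Afterward, run four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes. Heat now stabilizes the particles without crosslinkers.
5. Compare mixing temperatures again whenever the gelatin or buffer changes, because the evidence covers only one gelatin.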